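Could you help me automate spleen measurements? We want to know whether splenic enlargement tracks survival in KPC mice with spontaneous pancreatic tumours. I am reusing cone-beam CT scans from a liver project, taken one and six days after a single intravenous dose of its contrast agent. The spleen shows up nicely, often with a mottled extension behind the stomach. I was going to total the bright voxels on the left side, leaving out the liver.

That extension may be tumour, so check whether the agent was Fenestra LC. Though liver-targeted, it gradually enters even stroma-rich, poorly perfused KPC tumours. Patches can equal liver at 24 hours, and enhancement can remain on day six, especially at the rim. Your total could therefore mix tumour burden into spleen size on both dates. Trace the smooth, elongated spleen anatomically, and exclude the whole mottled mass, including its darker portions, before counting voxels. This uptake is only thinly documented, so confirm the mass's identity by ultrasound or dissection.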